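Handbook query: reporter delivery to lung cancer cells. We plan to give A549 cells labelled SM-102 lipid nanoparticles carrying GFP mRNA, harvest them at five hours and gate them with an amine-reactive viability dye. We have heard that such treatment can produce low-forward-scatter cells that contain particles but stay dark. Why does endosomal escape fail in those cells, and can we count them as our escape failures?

That count could mistake damage for failed escape. In LNP-treated HeLa, these cells have compromised membranes, and eFluor 450 misses about half. Poor escape is only a candidate explanation, alongside impaired translation and GFP leakage during harvest.

1. Compare treated and untreated scatter, since A549 could behave differently.
2. Stain split aliquots with your dye and propidium iodide/Annexin V, which catches the whole population in HeLa.
3. Back-gate particle-positive, GFP-negative "live" cells to reveal low forward scatter.
4. Report any damaged population separately, and assess escape in stain-negative, main-population cells.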